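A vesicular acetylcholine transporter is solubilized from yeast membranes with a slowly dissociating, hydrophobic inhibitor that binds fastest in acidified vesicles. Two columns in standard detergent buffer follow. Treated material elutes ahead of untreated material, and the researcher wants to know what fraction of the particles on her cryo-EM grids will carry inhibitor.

Without rebinding, final occupancy is f × exp(−kt), where f is initial occupancy, k is the dissociation rate in detergent, and t is time without drug. Vesicle kinetics establish neither f nor k, so occupancy could be zero. Dosing purified protein can raise f, even without a gradient, while minimizing t. Therefore, add excess inhibitor after purification, starting at 100 µM for two hours on ice.

Elution reflects size, which captured host proteins also increase, so it establishes neither occupancy nor oligomerization. Reports conflict, so check maps with and without redosing.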